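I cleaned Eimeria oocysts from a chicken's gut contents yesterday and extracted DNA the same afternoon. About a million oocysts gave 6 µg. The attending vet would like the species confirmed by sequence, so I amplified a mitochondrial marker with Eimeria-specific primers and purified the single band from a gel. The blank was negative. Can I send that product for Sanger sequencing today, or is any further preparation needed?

Yes, send it today. Fresh oocyst extracts are a problem for shotgun sequencing, where leftover host and bacterial DNA competes for reads and about five weeks in room-temperature dichromate can help greatly. Your extract probably contains such DNA, but the material being sequenced is a purified, parasite-specific amplicon, so that competition is absent. Submit it with forward and reverse primers in separate reactions, trim the traces, and compare the consensus with reference sequences. Inspect any double peaks, since a bird can carry several species.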